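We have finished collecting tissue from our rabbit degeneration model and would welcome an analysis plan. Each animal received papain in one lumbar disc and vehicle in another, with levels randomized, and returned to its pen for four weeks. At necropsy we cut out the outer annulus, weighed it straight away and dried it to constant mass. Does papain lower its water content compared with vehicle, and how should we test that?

Extra baseline discs matter in free-swelling culture, where control annulus can gain water and make papain tissue at native hydration seem dry. Results on that differ among labs, so check against same-animal day 0 discs if you ever move to culture. Yours stayed in living rabbits until weighing, so that cause is absent.

Use the usual paired analysis. Calculate 100 × (wet − dry)/wet, subtract vehicle from papain within each rabbit, and report the mean difference with its confidence interval. An interval wholly below zero supports lower hydration with papain.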